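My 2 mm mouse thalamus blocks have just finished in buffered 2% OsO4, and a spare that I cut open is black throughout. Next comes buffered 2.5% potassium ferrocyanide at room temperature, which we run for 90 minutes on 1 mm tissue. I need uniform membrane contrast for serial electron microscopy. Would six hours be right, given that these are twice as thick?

Follow a protocol validated for 2 mm brain in its entirety, including the later osmium. With that step, 17–22 hours of room-temperature ferrocyanide can stain evenly. Your six hours borrows osmium's scaling, but this bath can also remove stain, working inward from the faces. Too little time leaves gradients, far too much can crumble tissue, and no safe cutoff is agreed. Lacking a matching protocol, test 1.5, 6, 12, 18 and 24 hours with identical downstream processing. Inspect surface and centre in the electron microscope, and pick the earliest time that satisfies both.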